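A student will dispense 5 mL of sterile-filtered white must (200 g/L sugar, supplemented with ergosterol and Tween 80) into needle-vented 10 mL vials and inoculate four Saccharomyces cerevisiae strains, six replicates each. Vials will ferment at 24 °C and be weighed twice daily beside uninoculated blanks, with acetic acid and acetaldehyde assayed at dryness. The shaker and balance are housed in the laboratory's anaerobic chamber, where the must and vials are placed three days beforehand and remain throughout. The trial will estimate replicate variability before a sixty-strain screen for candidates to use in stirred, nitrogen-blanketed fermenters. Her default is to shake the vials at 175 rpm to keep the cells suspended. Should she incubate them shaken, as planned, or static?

The main way shaking could mislead her is by changing oxygen supply along with mixing. On an open bench, a small vented vial can take up oxygen, particularly before and after vigorous CO2 production, and that can alter growth, acetic acid and acetaldehyde. Here, though, the must and vials have three days to degas in the anaerobic chamber and stay there even for weighing, so shaking has essentially no oxygen to deliver. The yeast cannot make sterols or unsaturated fatty acids under those conditions, but the ergosterol and Tween 80 cover both needs.

Shaking might also make the measurements behave differently, especially for volatile acetaldehyde. Each vial contains 1 g of sugar and will release about 0.47 g of CO2, or roughly 250 mL. That gas will carry some acetaldehyde away, but its total volume is set by the sugar and is nearly the same in shaken and static vials. Bubbles already bring gas and liquid into close contact, and the needle restricts further exchange once fermentation slows. I would therefore expect modest losses either way, and the stirred fermenters will also lose volatiles with their CO2.

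The weighing should hold up too. The blanks will capture passive evaporation, though not the water and ethanol carried out by fermentation gas. Those should total around 10 mg, about 2% of the expected mass loss, under either treatment. Dissolved CO2 amounts to a similarly small mass, and shaking should make its release more regular. With the vials half full, swirling at 175 rpm is unlikely to drive liquid into a vent at the cap.

What remains is the effect of suspension itself. In static vials, strains that settle or flocculate early would sit in a sediment with different local sugar and ethanol concentrations. That could affect their rates and by-products for reasons that matter much less in a stirred fermenter. Shaking without oxygen is the closer match to the stirred, nitrogen-blanketed process, and the pilot needs to use the screen's conditions for its variability estimate to carry over. Four strains with six replicates provide about twenty degrees of freedom for a pooled estimate, which is adequate for planning.

She should incubate the vials shaken at 175 rpm, as planned.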